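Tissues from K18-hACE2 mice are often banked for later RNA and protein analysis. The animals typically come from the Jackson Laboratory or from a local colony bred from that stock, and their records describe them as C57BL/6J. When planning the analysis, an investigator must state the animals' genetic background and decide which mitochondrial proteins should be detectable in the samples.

Establish each animal's Nnt genotype first, using PCR that distinguishes the intact and deleted alleles. Although C57BL/6J lacks functional NNT, K18-hACE2 was founded on C57BL/6J × SJL/J, and SJL/J has the intact gene. An entire Jackson-derived cohort can carry it, and a backcrossed colony can remain mixed. Expect full-length NNT in animals with an intact copy and none in deletion homozygotes. An intact copy excludes pure C57BL/6J, whereas the deletion does not prove purity. Supplier records cannot replace testing, which may be omitted only when both parents are verified homozygotes.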